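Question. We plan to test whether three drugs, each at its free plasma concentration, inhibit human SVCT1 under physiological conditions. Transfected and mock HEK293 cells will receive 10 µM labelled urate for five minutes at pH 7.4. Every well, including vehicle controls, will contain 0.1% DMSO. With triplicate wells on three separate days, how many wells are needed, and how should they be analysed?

Model answer. Solvent effects won't confound the comparison, because DMSO is equal throughout.

Work with a sparingly soluble substrate can require an additional buffer, too readily excluded by calculation. For saturation curves, SVCT1's roughly undiminished five-minute uptake at pH 10 allows millimolar urate, once verified with tracer. But this is physiological inhibition at a concentration that dissolves easily. It belongs at pH 7.4, and needs no wells for an alkaline comparison.

Four treatments, two cell types and three wells make 24 wells daily, or 72 altogether. Subtract the matching mock clearance, express each drug's result relative to that day's vehicle, and calculate confidence intervals using the three days as independent replicates.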